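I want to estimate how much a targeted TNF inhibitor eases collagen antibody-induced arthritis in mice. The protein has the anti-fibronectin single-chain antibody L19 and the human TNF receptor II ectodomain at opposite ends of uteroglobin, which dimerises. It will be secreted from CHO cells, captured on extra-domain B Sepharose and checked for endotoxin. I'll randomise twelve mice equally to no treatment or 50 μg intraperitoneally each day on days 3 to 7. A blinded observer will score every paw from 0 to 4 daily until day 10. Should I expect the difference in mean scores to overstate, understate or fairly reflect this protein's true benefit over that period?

Let's imagine our estimate proves wrong despite randomisation, blinded scoring and a clean endotoxin result. Working backwards, what differs between the groups besides the protein? Only treated mice get five rounds of restraint, needle and buffer. Stress can raise corticosterone and damp inflammation, and we would credit that to the drug. But to mislead us, those brief injections would have to remove a few points from a sixteen-point score. Both groups are already handled daily for scoring, and antibody-driven arthritis is a strong stimulus, so a small volume of physiological buffer is unlikely to do that.

Going back another step, could the column shed extra-domain B that occupies L19? An endotoxin test wouldn't see it. However, we would need nearly one fragment per binding site to abolish targeting, while covalently coupled, washed resin normally sheds traces. Capture on that resin also selects for working L19.

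Could the mice make antibodies against the human portions? They could, but that response takes roughly a week to become substantial. Dosing ends four days after it begins, so at most we lose a little exposure near the end. Human TNF receptor II binds mouse TNF, so the species difference doesn't prevent activity either.

We should therefore expect the difference to fairly reflect this regimen's benefit through day 10, although six mice per group will make it imprecise. Vehicle injections would cheaply close the small remaining gap. We are measuring the whole protein's benefit, and would need an untargeted counterpart only to ask how much comes from targeting.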